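How often is a poor performance caused by the preparation? I've been reading about BeHAPe cells, a human line built for sodium channel recording. Shear and fresh medium make their membranes bulge, which frustrates electrode sealing. An unintended mutation probably makes them fragile.

Chick retina has its own version. Corners left by cutting tend to set off a travelling depolarisation, probably by injuring the tissue, and responses to light can fade everywhere. I see no shared mechanism, but in both, routine work alters the living specimen before measurement begins.

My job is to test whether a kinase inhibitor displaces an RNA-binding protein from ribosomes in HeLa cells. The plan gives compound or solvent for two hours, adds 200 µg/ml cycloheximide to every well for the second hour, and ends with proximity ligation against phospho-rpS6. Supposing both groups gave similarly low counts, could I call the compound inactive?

Both groups share a preparatory step that could change them while alive. Cycloheximide is my shear or my corner, and the association is the function at risk. For the one protein with evidence, this exposure sharply reduces dots and brings eIF2α phosphorylation, signalling initiation arrest. It probably changes the state being sampled. My control might have little association left to lose, so I could discard an effective compound.

I couldn't call it inactive. A heavy elongation block can lose a regulator's signal, and switching to emetine is no assured cure. I'll give cycloheximide at 100 µg/ml for only the last 15 minutes, at 37 °C, then fix. First I'll check that this matches cycloheximide-free wells in both dots and phospho-eIF2α. Only with that control signal intact will I judge the compound.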